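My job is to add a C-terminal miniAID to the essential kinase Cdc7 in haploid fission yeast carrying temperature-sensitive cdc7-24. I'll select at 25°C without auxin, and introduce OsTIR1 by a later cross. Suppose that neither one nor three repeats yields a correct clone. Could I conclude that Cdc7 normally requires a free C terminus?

Leaky degradation is the first thing people would suggest, but these cells won't yet have OsTIR1.

I am more concerned about combining two alterations in one indispensable protein. An attachment can hinder folding or binding, and a mutation can magnify the cost. Reporter enzymes can hamper the delivery of well-expressed bacterial proteins into host cells, possibly through such interference.

So failure might reflect only my tag and mutation together, and I would be overstating what normal Cdc7 needs. In budding yeast, dbf2-2 dbf20Δ cells die with either one or three C-terminal repeats, uninduced. Installing the dominant downstream bypass CDC14-TAB6-1 beforehand keeps the three-repeat strain viable, yet galactose plus auxin still stops it.

For Cdc7 this is just a suspicion. I'll tag wild-type and mutant alleles in separate diploids and dissect tetrads. If only tagged mutant spores die, I'll introduce a known downstream suppressor first, provided it doesn't mask my phenotype, and then test whether induction stops growth.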